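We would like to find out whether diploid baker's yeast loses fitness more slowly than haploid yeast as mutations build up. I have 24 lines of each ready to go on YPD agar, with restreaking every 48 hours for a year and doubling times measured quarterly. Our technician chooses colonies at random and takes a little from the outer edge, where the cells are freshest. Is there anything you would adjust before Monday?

Yes, have your technician collect the complete colony. Those fresh outer cells are likely to be enriched for fast growers, so taking them every time can hide the decline you want to measure, perhaps unequally in your two strains. The center is no safer, since sampling there tends toward slow, stress-hardy lines.

Put a dot on each plate before streaking. At 48 hours, scoop up all of the closest isolated colony, keeping clear of others. Vortex it in 1 mL of sterile phosphate-buffered saline, check that the clumps have broken up, and immediately spread a dilution you have tested for good spacing.

Count viable cells per colony, N, periodically for each ploidy, and compare losses per generation, with about log₂N generations per restreak. Some selection during colony growth will remain.

The location effect is known from bacteria, and I cannot tell you its size in yeast. You could check by carrying extra edge-picked and center-picked lines and comparing their growth and heat survival with those of the mixed lines.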